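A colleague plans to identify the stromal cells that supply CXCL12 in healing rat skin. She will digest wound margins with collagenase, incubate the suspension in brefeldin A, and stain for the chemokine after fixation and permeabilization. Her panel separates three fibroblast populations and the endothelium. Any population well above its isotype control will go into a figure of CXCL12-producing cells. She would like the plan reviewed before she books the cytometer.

The plan needs one more staining arm, with the membranes left intact. As written, it adds the CXCL12 inside each cell to the CXCL12 on its exterior and treats the sum as production. The isotype will not reveal this, because antibody bound to external CXCL12 is bound specifically. Nor does blocking secretion remove protein that is already attached.

The external share can be large. In collagenase digests of B16-F10 mouse melanoma, both CD34-high and CD34-low αSMA-low fibroblasts stain strongly, but the latter carry most of their signal on the surface, and the transcript is enriched in the former. It is unproven that this carries over to rat wounds, so I would start with the following comparison.

1. Split each digest into two aliquots after the brefeldin A incubation.
2. Label both with the viability dye and the same population markers.
3. Keep the first cold and intact while staining it for CXCL12.
4. Fix and permeabilize the second, and stain it with the same CXCL12 antibody.
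5. Take a separate background control through each procedure.
6. For every population, compare the two signals above their own backgrounds. Look for an intact signal large enough to explain most of the permeabilized one. Treat this as a rough comparison, since fixation can alter staining.
7. For any such population, sort unfixed cells and measure Cxcl12 by qPCR beside a known producer, or examine it by single-cell RNA sequencing.

Should the intact arm sit near background throughout, her original analysis can stand. A population with mostly external protein and plentiful transcript also remains a candidate, since a cell may hold on to its own product. A mostly surface-stained population without independent support should appear in the figure as carrying surface-associated CXCL12. With those changes, she should go ahead and book.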